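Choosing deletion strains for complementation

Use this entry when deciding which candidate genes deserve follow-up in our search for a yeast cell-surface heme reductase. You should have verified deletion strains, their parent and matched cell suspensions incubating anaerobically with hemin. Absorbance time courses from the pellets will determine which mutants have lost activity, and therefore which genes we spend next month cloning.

1. Wash pellets anaerobically for 1–2 minutes with 10% pyridine in 0.2 M NaOH. The customary 40% generates extra ferrous signal, probably through lysis, and could make a defective mutant look active.
2. Centrifuge immediately and keep the liquid, because lingering cells may leak reductants.
3. Bring that liquid to 20% pyridine, which is safe once cells are absent.
4. Scan repeatedly in a sealed cuvette, since upward drift warns of leakage.
5. Add dithionite to obtain totals. Shortlist genes by the slope of corrected A557 before/after dithionite over incubation time, because endpoints include starting signal.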